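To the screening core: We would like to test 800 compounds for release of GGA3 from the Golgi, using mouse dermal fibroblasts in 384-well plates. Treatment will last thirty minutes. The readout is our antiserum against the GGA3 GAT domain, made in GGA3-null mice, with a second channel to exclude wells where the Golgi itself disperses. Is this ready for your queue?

Compounds that simply break up the organelle would ordinarily be our first concern, but your second channel catches them. What remains is that location alone vouches for the identity of your signal. When related proteins share a site, slight recognition of a common one can pass for good detection of a rare one.

Your cells are well supplied with GGA1 and have hardly any detectable GGA3. The hits might thus be compounds that displace GGA1, while any that act only on GGA3 could be missed.

Please don't count on the immunized mice having tolerated their other GGAs. Sera made this way can bind GGA1 on blots, and may do so in fixed wells. Before we book the screen, send us a blot of your screening cells beside mouse brain, probed for each GGA. If GGA3 is undetectable, switch to human fibroblasts. In whichever cells you choose, run one plate comparing controls with verified GGA3 and GGA1 knockdowns. We can start once the Golgi signal is shown to depend on GGA3.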